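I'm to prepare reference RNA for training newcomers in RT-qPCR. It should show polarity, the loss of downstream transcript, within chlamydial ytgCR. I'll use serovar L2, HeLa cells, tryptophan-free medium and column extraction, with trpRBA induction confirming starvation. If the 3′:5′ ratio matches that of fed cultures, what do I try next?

I'd be certifying my treatment with one response while wanting another. Responses switch on at different strengths, so an easy one can be in full swing before a harder one starts. In malaria parasites, a drug dose that lets detergent release the usual cytosolic marker can, for unknown reasons, leave other cytosolic proteins behind.

My easy marker is trpRBA, and trusting it could have me discarding good primers. Medium withdrawal can induce it about 100-fold without ytgCR polarity, probably because host tryptophan keeps enough tRNA charged.

So next I'll block charging with 120 µM indolmycin in tryptophan-free medium, from 8 to 28 hours after infection, beside vehicle and fed cultures. Before judging the batch, I'll require a known polarity response: ytgD:ytgA must fall below its fed value.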